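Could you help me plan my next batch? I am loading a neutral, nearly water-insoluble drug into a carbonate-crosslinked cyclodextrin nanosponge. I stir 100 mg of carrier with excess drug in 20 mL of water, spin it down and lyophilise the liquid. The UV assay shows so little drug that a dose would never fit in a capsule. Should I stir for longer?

Get the drug fully dissolved, trying absolute ethanol first. Water promotes cavity binding, but the supply of dissolved molecules appears to matter more, and longer stirring cannot raise solubility. Check that your polymer stays insoluble and does not turn sticky. Then stir 100 mg with 200 mg of drug in 20 mL of ethanol for 48 hours, in darkness at room temperature. Filter and dry the solid, since keeping only the liquid discards settled carrier. A roughly tenfold improvement is possible, but evidence is limited, so assay water and 50% ethanol batches alongside.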